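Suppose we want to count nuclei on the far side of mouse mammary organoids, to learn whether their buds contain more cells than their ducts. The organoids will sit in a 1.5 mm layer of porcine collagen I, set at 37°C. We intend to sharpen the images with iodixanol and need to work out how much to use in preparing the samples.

Light bends wherever the refractive index changes, so the liquid should match the cells, at about 1.37. Assuming the linear estimate n = 1.335 + 0.0016c, the required concentration is c = 0.035/0.0016, or about 22% w/v.

Yet 3% already keeps cell-free bovine collagen I liquid through half an hour at 37°C. We assume porcine collagen shares this weakness. No premixed concentration should then be expected to give both a gel and a match.

Covalent crosslinking can satisfy both requirements at once, using a different matrix. Here they can be separated in time: set the collagen without iodixanol for 30–60 minutes, then let it diffuse in.

Diffusion time scales with thickness squared. Taking an estimated hour for 1 mm gives 1.5² = 2.25 hours. Each overlay is diluted by the gel's water, so exchange the isotonic solution two or three times and retain it for imaging.

The final assumption is that formed fibrils tolerate soaking. Test it by tilting soaked and untreated spares throughout the imaging period, then check viability and spreading. When the soaked spare performs equally well, treat the organoid samples.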